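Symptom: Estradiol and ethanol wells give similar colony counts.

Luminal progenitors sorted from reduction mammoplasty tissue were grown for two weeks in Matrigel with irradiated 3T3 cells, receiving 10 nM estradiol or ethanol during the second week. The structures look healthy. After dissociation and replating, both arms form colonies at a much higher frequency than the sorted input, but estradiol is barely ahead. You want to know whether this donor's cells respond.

Likely cause: Fibroblasts can nearly double progenitor frequency unaided. Against that raised baseline, a roughly twofold hormone effect can look negligible.

Fix: Remove feeders from the gels.

1. Measure input frequency, then seed 50,000 progenitors alone on 50 µL of phenol red-free, growth factor-reduced Matrigel. At this density they should persist.
2. Grow them for seven days in phenol red-free SF7 with 100 µg/mL bovine pituitary extract.
3. Withdraw the extract and give vehicle, 10 nM estradiol, 500 nM fulvestrant, or both drugs for seven days.
4. Replate every arm identically on feeders and divide colonies by epithelial cells plated.

Verify: Evidence is limited and varies between labs, so confirm that vehicle stays near input and fulvestrant abolishes the gain. Give spare gels 48 hours in 5% charcoal-stripped serum, then 24 hours of estradiol or vehicle. Measure PGR, GREB1, H19 and ESR1 together, and consider sampling on treatment day seven too. PGR usually rises, but flat PGR and TFF1 alone do not justify discarding a culture.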